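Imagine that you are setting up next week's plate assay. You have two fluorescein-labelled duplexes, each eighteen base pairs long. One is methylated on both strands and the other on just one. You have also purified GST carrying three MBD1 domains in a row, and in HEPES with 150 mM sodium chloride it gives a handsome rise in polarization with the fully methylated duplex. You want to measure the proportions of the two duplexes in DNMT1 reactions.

Polarization comes from slow tumbling. A free duplex rotates quickly, a bound one rotates slowly, and the instrument reports that difference whatever holds the protein on. Your protein recognizes methyl groups, but it is also attracted to the charged backbone. Three domains probably amplify that attraction, and at 150 millimolar salt you should expect essentially no preference. The duplex you haven't tried would give much the same handsome rise.

So raise the salt a long way, and raise the protein with it. Write down 400 millimolar sodium chloride and 1.5 micromolar protein. Use 10 to 20 nanomolar probe in 20 millimolar HEPES, pH 7.4, with half a millimolar each of EDTA and DTT.

Not every laboratory sees the same behaviour, and that recipe rests on a single sequence, so test it. First, titrate both duplexes at several salt levels, from 150 to at least 400 millimolar, going up to several micromolar protein because salt loosens binding. Second, fit the dissociation constants and divide the larger by the smaller. Call that r. You want salt that makes r large while the fully methylated duplex still nearly saturates. Third, multiply the constants and take the square root to get your protein concentration. Your window is (√r − 1)/(√r + 1) of the full span, so tenfold selectivity buys about half. Fourth, read mixtures from zero to a hundred percent product after ten to fifteen minutes, and make sure they fall on a line.

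Now, salt inhibits DNMT1, so run the reaction without sodium chloride. Then add an equal volume of 3 micromolar reader protein in 800 millimolar salt. That stops the enzyme, frees its DNA and makes detection selective. If you test inhibitors, also try them on a one-to-one mixture of substrate and product without enzyme, to catch interference. And whenever you change the construct, optimize the salt again.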